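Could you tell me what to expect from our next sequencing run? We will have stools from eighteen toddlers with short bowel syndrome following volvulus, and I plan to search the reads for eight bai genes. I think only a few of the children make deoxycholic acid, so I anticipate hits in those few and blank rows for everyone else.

Expect baiA, baiB, baiCD, baiF and baiH in nearly every toddler, including those making almost none. Those five together will not identify your producers. The genes to watch are baiE, baiG and baiI, which should be confined to stools rich in secondary bile acids.

Use references from diverse carriers, or you may miss real producers. Just lowering the identity cutoff can let in baiE-like genes from outside complete operons. Measure bile acids in some stools, non-producers included, and check every gene against them. Start by calling on baiE, with baiG and baiI as welcome but unnecessary support.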